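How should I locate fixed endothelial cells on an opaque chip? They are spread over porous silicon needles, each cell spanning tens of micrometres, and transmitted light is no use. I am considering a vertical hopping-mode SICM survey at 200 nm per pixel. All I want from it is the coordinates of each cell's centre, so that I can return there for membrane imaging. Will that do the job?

It will, because you are looking only for cells. Bare, sharp, upright silicon needles disappear from vertical scans at that pixel size, and anyone counting them or judging their condition should tilt the pipette to about 33° above the chip. A spread endothelial cell presents a broad surface and shows up even when the surrounding needles do not. An empty-looking background therefore has no bearing on your coordinates. Set the hops high enough to clear the cells and the array, run your vertical survey, and record the centre of each cell.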